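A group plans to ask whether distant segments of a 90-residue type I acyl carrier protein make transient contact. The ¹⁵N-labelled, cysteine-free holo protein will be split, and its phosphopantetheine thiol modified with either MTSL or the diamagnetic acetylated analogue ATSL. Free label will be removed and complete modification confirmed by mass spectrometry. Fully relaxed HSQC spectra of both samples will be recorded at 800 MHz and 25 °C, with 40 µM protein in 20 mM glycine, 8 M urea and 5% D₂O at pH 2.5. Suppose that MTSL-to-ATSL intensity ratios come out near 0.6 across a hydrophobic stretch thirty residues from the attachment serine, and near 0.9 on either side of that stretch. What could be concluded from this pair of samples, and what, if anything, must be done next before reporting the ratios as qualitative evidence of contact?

A ratio of 0.6 between flanks of 0.9 suggests that the nitroxide spends time near that stretch, but we should ask whether we could get that dip without any contact within the chain.

A concentration mismatch would scale every peak alike, and full relaxation removes differences in recovery between scans. Free label could favour hydrophobic residues, but we will have removed it. ATSL closely matches the adduct, so exchange broadening caused by modification should largely cancel. Incomplete labelling is covered by mass spectrometry, and nitroxide reduction would only weaken a dip.

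Could the label belong to a neighbouring molecule? If we let the tethered label roam a sphere of roughly 5 nm radius, its volume is 4.19 × 5³ ≈ 520 nm³. Its local concentration is then 1/(6 × 10²³ × 5.2 × 10⁻²² L) ≈ 3 mM, against 40 µM for other chains. Random collisions cannot compete, so we would need real association. That is implausible for a dilute protein in 8 M urea at pH 2.5, where hydrophobic association is weakened and the positively charged chains repel one another. We therefore have little reason to require a dilution series or mixed-isotope control.

Could the long phosphopantetheine arm simply reach that far? It would widen the broadened region around the serine, but a featureless coil should give ratios that recover steadily with sequence separation. Our return to 0.9 on the nearer side argues against that.

The arm does limit our wording, since we detect the nitroxide's position rather than the serine's, and the adduct might itself favour the hydrophobic patch. The steep distance dependence also means that rare close approaches could account for the whole effect.

With good confidence, we can report the ratios as qualitative evidence of transient intramolecular contact between the labelled arm and that stretch under these denaturing conditions, without implying a population or a native contact. No further experiment is needed first.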